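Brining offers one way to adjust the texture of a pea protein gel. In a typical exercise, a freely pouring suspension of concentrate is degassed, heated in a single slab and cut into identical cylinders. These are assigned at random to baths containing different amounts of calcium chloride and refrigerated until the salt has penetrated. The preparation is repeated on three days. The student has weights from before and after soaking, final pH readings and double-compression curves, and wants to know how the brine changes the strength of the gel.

Compression results need special care when calcium or acid is added to a concentrated suspension before setting. The mixture can become a weak gel that holds bubbles through brief centrifugation. Heat then merges them into voids, whereas pressure shrinks them, and a cooked sample may be soft despite a sound network. Such cases call for small-strain modulus measurements and photographs of cut sections.

Here the calcium arrived after setting. Each day's cylinders came from the same fluid, degassed suspension, so the dose could not have influenced how much air was present during heating. Any stray flaws were distributed at random. The ordinary analysis is appropriate.

1. Confirm that all cylinders were tested at the same temperature, speed and fractional compression. If soaking changed their diameters, divide force by cross-sectional area.
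2. Take hardness as the peak force of the first compression. Calculate cohesiveness by dividing the force area of the second compression by that of the first.
3. Average the cylinders within each bath and day. Compare doses by analysis of variance with day as a block, since each slab is one independent preparation.
4. Examine the pH readings. Calcium chloride can lower pH by displacing protons from protein, so add a pH-matched bath without calcium if its separate effect is wanted.
5. Examine the weights. A cylinder that loses a fraction s of its mass rises in protein concentration from c to at most c/(1 − s), which may itself make it firmer.
6. Report the change in hardness and cohesiveness at each dose with a confidence interval, alongside the changes in pH and mass.

A consistent difference can be read as a real effect of the brine on the gel material. Attributing it specifically to calcium bridges would remain an inference, because compression does not identify the bonds involved.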